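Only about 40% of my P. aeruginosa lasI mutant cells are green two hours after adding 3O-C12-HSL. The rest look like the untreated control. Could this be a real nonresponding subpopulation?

Yes, it could be, since las responses can vary considerably between cells, but one sample at two hours can't distinguish nonresponders from slow responders. My first bet is incomplete induction. Fluorescence can take five hours or so to plateau, even with destabilized GFP. LasR is limiting at low density, and promoters such as lasB respond poorly in early exponential phase even with added signal. A marginal dose makes cells cross your threshold later still, so use fresh signal from a solvent stock.

If the reporter is on a plasmid, the next suspect is plasmid loss, which you can fix by starting from a fresh colony and maintaining selection. After that, consider a mixed culture containing lasR mutants, and dead cells or debris being counted as dark cells. A propidium iodide stain and a medium-only sample will help with those last two.

For the next run, start from three separate colonies and add 0, 0.001, 0.01, 0.1, 1 and 10 µM signal at an OD600 of about 0.3, keeping solvent constant at 0.1% or less. Shake well, because GFP needs oxygen to mature, and sample at two, four, six and eight hours. Timing and sensitivity vary between setups, and 1 µM may not saturate, so check that intensity levels off with both time and dose. Include the wild type carrying the reporter and a strain without GFP. If the green fraction approaches 100% with time or dose, you were seeing differences in timing or sensitivity. Look at the histograms on a log scale too, since one broad peak straddling your threshold can also give 40% positive.

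If two peaks persist, the most informative test is to sort dark and bright cells, regrow them without signal until the GFP has faded and induce again. Getting the same mixture from both supports reversible heterogeneity, whereas dark cells that stay dark suggest a genetic change. Without a sorter, plate the induced culture without antibiotic, patch 50 to 100 colonies onto selective agar, and reinduce a dozen resistant ones. Sequence lasR and the reporter in any that fail.

Before publishing it as a subpopulation, confirm it with a single-copy mini-Tn7 reporter and a constitutive red marker, which control for copy number and general expression differences.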